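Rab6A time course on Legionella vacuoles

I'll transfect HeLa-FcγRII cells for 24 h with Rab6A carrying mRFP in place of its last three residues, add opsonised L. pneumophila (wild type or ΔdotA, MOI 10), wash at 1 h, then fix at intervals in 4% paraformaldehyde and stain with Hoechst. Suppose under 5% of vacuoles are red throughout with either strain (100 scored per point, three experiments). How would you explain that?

The interpretation depends on whether this fusion can attach to a membrane. Rab6A ends in Cys-Ser-Cys, and those two cysteines receive the geranylgeranyl groups that anchor it. Replacing the last three residues with mRFP removes both sites. The protein may still fold, bind nucleotide and fluoresce, but essentially none will be prenylated, however long it is expressed.

A soluble Rab could still bind a bacterial effector on the vacuole, but it would have to show above the free pool. At a rough expression level of 1 to 10 μM, each cubic micrometre of cytosol, about the volume of a young vacuole, holds 600 to 6,000 fluorescent molecules. Tens or a few hundred transiently bound molecules would add little contrast. Unanchored protein also diffuses a micrometre in well under a second, so it leaves as soon as it is released, whereas prenylated, active Rab can stay and accumulate.

Overexpression might also disturb trafficking or infection by tying up Rab partners. To explain the result, however, that would have to abolish recruitment in nearly every cell, including weak expressers. This is unlikely with endogenous Rab6A still present, and it is minor beside the complete loss of the anchor. The ΔdotA comparison cannot expose the fault, since that strain should be negative anyway.

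The likeliest explanation for fewer than 5% red vacuoles with both strains is therefore an unprenylated reporter, with the few positives reflecting background or chance overlap. The result does not show whether native Rab6A is recruited. Uninfected cells on the existing coverslips should confirm this by showing diffuse red fluorescence without the usual Golgi concentration. The time course should be repeated with mRFP on the N terminus of full-length Rab6A, after confirming Golgi localisation, or with an antibody to the endogenous protein.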